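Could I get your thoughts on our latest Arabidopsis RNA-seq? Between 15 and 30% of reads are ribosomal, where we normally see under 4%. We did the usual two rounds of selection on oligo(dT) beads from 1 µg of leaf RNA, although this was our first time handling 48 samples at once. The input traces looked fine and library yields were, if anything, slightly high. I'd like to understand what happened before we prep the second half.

My best bet is that washing became less effective when you scaled up to 48 samples. Total RNA is mostly rRNA, so a little carryover goes a long way, and the extra material would explain your slightly high yields.

These are the causes I'd consider, likeliest first:

- Liquid was left behind or pellets weren't fully resuspended, both easy to miss with a multichannel. Resuspend off the magnet until no clumps remain, and remove the last drops with a fine tip.
- The first elution was incomplete or the second binding was mishandled, leaving you with effectively one round. Check that every well gets the specified heating, typically 80 °C for two minutes, and mix thoroughly after adding binding buffer.
- Samples waited too long, got cold or dried on the magnet, encouraging nonspecific binding. Use room temperature buffers and refill each column as soon as you empty it.
- The larger batch needed a new reagent lot, or beads settled during dispensing. Check lot numbers and remix the beads between columns.

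The quickest clue is in your existing data. Plot rRNA percentage against processing order and plate position. A trend with order suggests waiting, a row pattern suggests the multichannel, and edge effects suggest heating. No pattern points towards a shared step or reagent. Also map reads to both nuclear and organellar rRNAs. A broad mixture including chloroplast 16S and 23S fits carryover, whereas reads on both strands and across intergenic spacers in a stranded library suggest DNA and call for DNase.

Before committing the second half, run four spare aliquots with the same reagents and compare them with good and bad libraries by qPCR for 25S and chloroplast 16S relative to a housekeeping transcript. If they're clean, proceed in batches of 12 to 16, balanced across conditions. Otherwise, replace the beads and buffers.

The first 48 are probably usable after filtering out rRNA, with up to 40% more sequencing if depth is short. Include prep batch in your analysis.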